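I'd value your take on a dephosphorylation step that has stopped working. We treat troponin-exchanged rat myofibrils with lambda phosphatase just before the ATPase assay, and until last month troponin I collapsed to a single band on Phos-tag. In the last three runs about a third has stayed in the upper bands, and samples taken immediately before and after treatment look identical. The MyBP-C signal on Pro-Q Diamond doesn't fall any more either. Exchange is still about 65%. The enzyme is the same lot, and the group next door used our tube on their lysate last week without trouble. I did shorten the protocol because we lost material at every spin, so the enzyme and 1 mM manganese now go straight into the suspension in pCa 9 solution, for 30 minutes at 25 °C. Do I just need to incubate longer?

No, a longer incubation is unlikely to help. The EGTA in your pCa 9 solution is almost certainly taking up the manganese that lambda phosphatase needs. These solutions usually contain 5 to 10 mM EGTA, which binds manganese very tightly, so adding 1 mM leaves essentially none free. That explains why both troponin I and MyBP-C have stopped responding while the same tube works next door. The third left in the upper bands also matches the 35% native troponin remaining after exchange.

You can probably fix it without adding back all the spins:

- Do your existing post-exchange washes in phosphatase buffer, for example 50 mM HEPES at pH 7.5, 100 mM NaCl and 2 mM DTT. Leave out EGTA, EDTA, ATP, phosphate and phosphatase inhibitors.
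- Add fresh MnCl₂ to 1 mM and your usual amount of enzyme, and keep to 30 minutes at 25 °C. Watch carryover, since 10% of a 10 mM EGTA solution is enough to bind all the manganese.
- Wash out ATP before removing EGTA, so that trace calcium doesn't make the myofibrils contract.
- Wash back into your assay buffer afterwards, because leftover manganese can disturb both calcium buffering and the ATPase.

To confirm it, split one preparation into your current protocol, the EGTA-free version and a no-enzyme control, then run Phos-tag. Only the EGTA-free sample should collapse to one band. If it goes only partway, add a wash or raise manganese to 2 mM before trying more enzyme or 60 minutes. I wouldn't simply swamp the pCa 9 solution with manganese, as the free metal concentrations become hard to control.

Low-binding tubes and leaving a little liquid over the pellet in the early washes will reduce your losses. If they are still too high, you could dephosphorylate before the exchange, so that the exchange washes also clear the enzyme and manganese. Dephosphorylating last is safer, though, because any retained kinases may rephosphorylate troponin I during a long exchange with ATP, even in the cold. If you do switch, exchange without ATP and check on Phos-tag that it stays dephosphorylated.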